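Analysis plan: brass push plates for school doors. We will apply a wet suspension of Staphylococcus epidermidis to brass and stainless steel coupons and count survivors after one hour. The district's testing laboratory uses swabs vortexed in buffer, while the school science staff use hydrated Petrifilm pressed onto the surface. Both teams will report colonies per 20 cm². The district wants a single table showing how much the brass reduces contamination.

Keep film and swab counts separate throughout the analysis. The two nearly agree on steel, but on copper surfaces film can yield 100–1,000 times more colonies. Copper-injured cells probably recover when placed directly on gel yet die during rubbing and vortexing. A pooled reduction would therefore depend heavily on which team supplied more samples.

Both methods will be run on separate, equal areas of each metal, with matched exposure time, medium and incubation. All swab liquid will be plated. For each metal we will calculate G = mean log10(film count) − mean log10(swab count). G(brass) − G(steel) will estimate the copper-specific effect. Blank swab plates will be entered at the detection limit, and the resulting gap reported as a lower bound.

The table will give two labelled reductions, each calculated within one method as mean log10(steel count) − mean log10(brass count). We expect film to show the smaller one. Because the evidence covers few strains and products, we will rely on our own measured gap for this alloy.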